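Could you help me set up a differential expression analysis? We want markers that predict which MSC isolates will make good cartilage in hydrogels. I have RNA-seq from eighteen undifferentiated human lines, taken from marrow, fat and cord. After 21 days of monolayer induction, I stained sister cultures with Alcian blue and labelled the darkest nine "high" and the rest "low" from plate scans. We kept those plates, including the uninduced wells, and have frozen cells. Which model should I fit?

Rebuild the labels before fitting anything. Some of your darkest lines may carry their blue inside the cells and make little cartilage in 3D. A scan cannot distinguish them from matrix producers, so you could end up finding markers of cellular staining. Neither normalising to cell count nor subtracting uninduced wells removes intracellular colour brought on by induction.

1. Keep the plates unextracted and verify that the stain was at pH 1. Have someone code them, then collect brightfield and phase contrast pairs with 10× and 20× objectives.
2. Sort fields into unstained, intracellular, extracellular and mixed. This is the step that matters most. Colour that stops at cell borders is intracellular, however deep. Colour bridging the spaces and reaching beyond cells is matrix. Record dense aggregates as unresolved unless matrix is visible at the rim.
3. Calculate the proportion of fields containing blue matrix in induced wells, minus the same proportion in controls. Call a line positive only if the excess holds across replicates. Don't force two groups of nine, or separate lines that differ only within scatter.
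4. Tabulate the new labels by tissue. Also compare COL2A1 and SOX9 by qPCR using a single calibrator for all lines, since fold induction can flatter a line that starts very low.
5. Test the labels in hydrogels for 28 days, including at least one negative line if possible. Assess safranin O and type II collagen protein, along with type I collagen and mineralisation.
6. Fit expression against matrix status, with tissue and batch as covariates. If status coincides with tissue, these data cannot separate cartilage markers from origin markers.

Treat the resulting genes as candidates. Support for reading stain location is qualitative, comes from limited equine material and is entangled with tissue source. The field score is unvalidated and may not order lines within a source, so trust the hydrogels wherever the two disagree.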